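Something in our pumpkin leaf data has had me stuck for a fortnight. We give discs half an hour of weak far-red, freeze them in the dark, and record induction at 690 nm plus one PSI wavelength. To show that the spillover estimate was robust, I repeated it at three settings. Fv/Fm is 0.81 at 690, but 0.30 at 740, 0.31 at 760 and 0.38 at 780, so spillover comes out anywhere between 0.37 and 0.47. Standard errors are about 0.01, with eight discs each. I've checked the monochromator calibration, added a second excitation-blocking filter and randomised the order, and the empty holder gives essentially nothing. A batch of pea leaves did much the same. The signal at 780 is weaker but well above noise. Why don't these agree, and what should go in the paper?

Most likely your PSI wavelengths contain different shares of direct PSII fluorescence, which gets counted as spillover. PSII has a high Fv/Fm and a long, smooth tail that outlasts the PSI band, so measured Fv/Fm tends to bottom out near 750 nm and then rise. Your 740 and 760 probably straddle that minimum. Your controls and the pea result fit this.

- To test it, record Fo and Fm spectra on the same disc, using very weak light for Fo. Calculate R = Fv/Fm every 10 nm from 730 to 780 and detect PSI at the minimum.
- Even there some PSII remains. Estimate its share of Fm, γ, by fitting R(λ) = 0.81γ + (1 − γ)RI over that range, with γ = (a + bλ)/Fm(λ). Find a, b and RI (pure PSI Fv/Fm) by least squares. The fit should reproduce the trough, with RI below every R. Avoid templates from isolated PSII, whose shoulder can fit leaves poorly.
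- Spillover at Fm is then (R/0.81 − γ)/(1 − γ).

In the paper, give all three values as apparent spillover, calling 0.37 to 0.38 a likely upper estimate. Since γ is fitted rather than measured, report your corrected value alongside the range for γ from 0 to 0.20 (0.38 to 0.23 at 760). Don't average the three, and compare treatments at one fixed wavelength and bandwidth.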